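No growth, so no repair: that's the tempting reading of a yeast assay in which mending a DNA break by one pathway rebuilds a nutritional gene. But sequence the colonies that fail on selective plates, and you can find the gene correctly rebuilt. Nobody knows why they fail.

Now think of screening T cells for tumour killing by asking whether they multiply. Some kill perfectly well without measurably dividing, possibly because the tumour gives too little additional stimulation. Both assays demand an extra performance, and undercount cells that can't give it.

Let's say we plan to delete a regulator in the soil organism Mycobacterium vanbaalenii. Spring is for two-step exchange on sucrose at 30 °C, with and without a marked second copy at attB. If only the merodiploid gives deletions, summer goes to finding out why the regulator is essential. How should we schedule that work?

Notice that the whole summer hangs on something failing to show up. We care about viability, as those researchers cared about repair or killing. But our mutant must also form, hold its own among wild-type cells and survive sucrose. If the spare copy helps only there, we'll spend months explaining a requirement that doesn't exist.

In M. smegmatis, a gene deletable only in a merodiploid can turn out to be dispensable. We don't know how often, or whether it happens in this species, so schedule a check first. Give the deleted strain an empty attB vector with a different marker, and run an equal amount of gene-carrying vector alongside. Select only the incoming marker, wait for slow colonies, screen for loss of the old marker, and confirm by PCR and Southern blot. If only the gene-carrying vector replaces the resident, book the summer's work. If neither does, try depletion. If both do readily, spend the summer on your new null.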